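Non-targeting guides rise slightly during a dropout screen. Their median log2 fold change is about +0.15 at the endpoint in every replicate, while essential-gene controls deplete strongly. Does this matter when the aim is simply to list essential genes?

No, a consistent +0.15 with strongly depleted essential controls is what a healthy dropout screen looks like, and you can go ahead with your list.

Sequencing measures each guide's share of the pool, so as guides against essential genes disappear, everything else gains share. Your shift is about an 11% increase, which is what you'd get if roughly a tenth of the library dropped out. In a Cas9 knockout screen, non-targeting guides also have a small real advantage, because they escape the growth cost of DNA cutting.

The one place it matters is your choice of baseline. If you use non-targeting guides to define the null distribution, harmless cutting guides can look slightly depleted, which lets weak false positives into the list. Center instead on guides against reference nonessential genes, or on intergenic cutting controls if you have them. To see whether this affects you, compare their median with the non-targeting median. If both are near +0.15, the shift is just compositional, and if the cutting controls sit lower, the gap approximates the cost of cutting. With CRISPRi there is no cutting, so non-targeting guides are a reasonable baseline.

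I'd run BAGEL2 with the standard core essential and nonessential reference sets and take genes at a 5% false discovery rate. MAGeCK with median normalization is also fine for a genome-wide library. For a focused library rich in essential genes, normalize to the negative controls, since the median guide may itself be depleted. Either way, look for at least two guides supporting each gene and agreement across replicates.

Before finalizing a knockout list from a cancer line, check whether hits cluster in amplified regions, where multiple cuts reduce growth regardless of gene function. CRISPRcleanR can correct this in genome-wide data, and unexpressed genes among your hits are a handy warning sign. That is more likely to put wrong genes on your list than this small rise.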